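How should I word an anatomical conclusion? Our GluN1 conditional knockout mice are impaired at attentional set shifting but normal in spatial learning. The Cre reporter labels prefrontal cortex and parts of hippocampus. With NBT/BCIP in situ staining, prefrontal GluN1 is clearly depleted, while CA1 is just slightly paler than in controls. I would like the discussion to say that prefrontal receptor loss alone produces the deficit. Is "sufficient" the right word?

That word depends on CA1 being spared, which you have not shown. With Cre active there, slight pallor could conceal something like half the neurons lacking NMDA currents, although that figure is poorly established and may not fit your line. NBT/BCIP signal is not proportional to the number of expressing cells, and the intact ones may sustain spatial learning.

To find out, patch CA1 and both superficial and deep prefrontal neurons in several mutants and floxed controls at the testing age. Record spontaneous currents around −77 mV in zero magnesium with 15 µM glycine and GABA receptor antagonists. Classify every cell separately. Positive cells keep slow events in 20 µM NBQX and lose them in 50 µM D-AP5, as essentially all controls should. Negative cells start with clear fast events and have nothing left in NBQX. Give each site's negative fraction with an exact binomial interval and animal count, accounting for cells that share a mouse.

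If you cannot record, drop "sufficient" and state that substantial mosaic hippocampal deletion remains untested and could contribute to the deficit.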